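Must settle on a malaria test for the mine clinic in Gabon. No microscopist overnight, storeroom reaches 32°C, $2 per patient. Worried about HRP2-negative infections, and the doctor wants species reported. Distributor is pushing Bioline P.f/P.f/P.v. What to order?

Order a WHO-prequalified Pf/pan test detecting HRP2 and pan-pLDH, such as Bioline Malaria Ag P.f/Pan or the First Response equivalent. Vivax is rare in Gabon, and the distributor's kit isn't designed to detect malariae or ovale, the other species you will actually see. Both can trigger its Pf-pLDH line, mimicking HRP2-negative falciparum, so ovale patients could miss relapse prevention.

Pf/pan tests usually cost about $1 or less in bulk, though local prices vary. Confirm that the exact product is rated to 40°C, and ask for at least 18 months of shelf life.

The pan line gives some cover for HRP2-negative falciparum, although it misses light infections. Deletions appear uncommon in Gabon, on limited data. If local surveys show them causing over 5% of falciparum cases to be missed, or many workers come from the Horn of Africa, choose a sensitive Pf-pLDH test, such as one from the Biocredit range. The distributor's kit makes more sense if many come from vivax areas. Its cross-reaction may not occur everywhere, so if you buy it, report Pf-pLDH alone as "malaria, species unconfirmed" and check by film or PCR.

No RDT fully identifies species. On Pf/pan tests, report "falciparum, mixed infection not excluded" when both lines show, and "malaria, species unconfirmed" for pan alone. Have night staff make thick and thin films before treatment so the doctor gets the species next morning.

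Treat uncomplicated positives with an ACT, and retest negatives in 12 to 24 hours if fever persists. Suspected severe malaria needs injectable artesunate and referral whatever the test shows.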